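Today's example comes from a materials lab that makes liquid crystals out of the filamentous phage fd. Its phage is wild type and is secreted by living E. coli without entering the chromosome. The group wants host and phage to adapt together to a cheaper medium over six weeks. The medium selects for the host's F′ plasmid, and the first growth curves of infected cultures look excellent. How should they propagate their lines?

Your first thought is probably to move a little culture into new medium each morning and watch the turbidity. Infected mothers have infected daughters, after all. But they do not always. In the close relative M13, genome copies dwindle as infection settles in, output falls, and phage-free cells appear. Most lines can stop yielding phage within weeks, even when infection initially helps growth and the receptor plasmid is selected. Imperfect inheritance is the likely explanation, although resistance may contribute.

The remedy is to keep offering the phage a few new hosts. First, grow the uninfected ancestor overnight in the same medium before every transfer. Always go back to the frozen stock, so that this supply does not evolve. Second, dilute it a hundredfold. Third, mix 196 µl of medium, 2 µl of the previous whole culture and 2 µl of the diluted ancestor.

What share have you added? It is f = A/(A + E), where A counts ancestral cells and E counts transferred cells, each as volume times density. With similar starting densities, you get about 1%. If the densities differ, change the dilution.

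Why not add half? You would be replacing half your evolving hosts daily. Even 1% brings gene flow and horizontal transmission, so run uninfected controls with the same addition. Nobody has established the minimum, so for fd in this medium, try several fractions, including zero, and keep the smallest that holds the phage.

Finally, look for the phage itself, because a culture can grow beautifully after losing it. Every five passages and at the finish, filter a sample of every line, including controls, which can become contaminated. Spot 2 µl on a 0.7% agar overlay containing susceptible ancestor. A positive spot shows production, though not how many cells are infected. A negative calls for PCR, since defective or integrated genomes may linger. Also test how the evolved phage affects the ancestor's growth, because it may harm that host while sparing its own.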